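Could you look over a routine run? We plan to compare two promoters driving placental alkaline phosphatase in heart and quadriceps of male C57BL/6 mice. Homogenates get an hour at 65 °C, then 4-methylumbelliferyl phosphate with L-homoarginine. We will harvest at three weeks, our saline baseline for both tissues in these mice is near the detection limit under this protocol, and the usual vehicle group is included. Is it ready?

You are counting on an inactivation step to clear away competing activity, so I first asked how much it leaves behind. That becomes a problem when the leftover is large enough to rival the signal. Mouse kidney is such a case: its own phosphatase activity can stay high despite heat and L-homoarginine, giving the appearance of reporter where there is none.

Your saline baseline answers the question for both of your tissues. It comes from animals with no reporter at all, of the same strain and under the same assay conditions, and it is low. A clear rise in heart or quadriceps can therefore be read as reporter.

Run it as written. Convert the slopes with placental phosphatase standards, normalize to protein, subtract the vehicle means as usual, and compare the promoters.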